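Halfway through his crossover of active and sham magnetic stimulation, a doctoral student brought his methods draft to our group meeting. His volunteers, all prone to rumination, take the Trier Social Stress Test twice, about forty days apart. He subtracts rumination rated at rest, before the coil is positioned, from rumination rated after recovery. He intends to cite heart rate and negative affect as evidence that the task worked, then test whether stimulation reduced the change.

Those checks cannot show that he induced rumination. Both can rise again at the second visit while reliable rumination increases over rest collapse from roughly 40% to almost none. About a third of such volunteers may even finish reliably lower, although their scores may have dropped before the task began. He should add a rating immediately before the stressor and examine change from both baselines, visit by visit, before reporting a failed or reversed response. The evidence is narrow, so he should plot his own scores and prespecify a first-visit comparison between groups.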